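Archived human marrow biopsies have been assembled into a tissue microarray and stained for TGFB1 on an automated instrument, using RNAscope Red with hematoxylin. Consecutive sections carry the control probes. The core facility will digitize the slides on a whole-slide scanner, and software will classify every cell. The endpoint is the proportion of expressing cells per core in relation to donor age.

Every slide will be scanned in both brightfield and Cy3 fluorescence, since the red chromogen itself fluoresces. Software shares the eye's difficulty: densely packed blue nuclei obscure weak dots, so brightfield classification would probably retain strong expressers and undercount the rest.

After aligning the scans, we will segment cells in brightfield and detect dots in Cy3, using thresholds from identically scanned negative controls. No cell will be labeled undetected without subthreshold fluorescence and confirmed RNA preservation. The undercount in human cores is uncertain, so we will report how many fluorescence positives brightfield misses.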